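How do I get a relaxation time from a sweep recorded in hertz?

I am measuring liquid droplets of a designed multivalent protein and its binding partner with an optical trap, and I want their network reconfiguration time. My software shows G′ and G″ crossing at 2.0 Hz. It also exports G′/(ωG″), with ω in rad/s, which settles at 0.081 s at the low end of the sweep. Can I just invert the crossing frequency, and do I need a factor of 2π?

You can invert it, and you do need the 2π. Your angular frequency is ωx = 2π × 2.0 ≈ 12.6 rad/s, which gives τ = 1/ωx ≈ 80 ms.

With condensates, this shortcut fails when there are two well-separated relaxations and the faster contributes upward of roughly a quarter as much viscosity as the slower. The crossing then mostly reflects quick conformational motion, and you would have to fit two Maxwell modes to find the network time.

Your other number shows that this isn't happening. At low frequency, G′/(ωG″) equals the viscosity-weighted mean relaxation time. If a strong fast mode were pulling the crossing away from a much slower network mode, that mean would be well above 1/ωx. You have 81 ms against 80 ms, which is the agreement expected when one relaxation dominates.

So use the crossover and quote about 80 ms. Repeat the conversion for each independent preparation to get an error bar, and mention the matching low-frequency value when you write it up.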